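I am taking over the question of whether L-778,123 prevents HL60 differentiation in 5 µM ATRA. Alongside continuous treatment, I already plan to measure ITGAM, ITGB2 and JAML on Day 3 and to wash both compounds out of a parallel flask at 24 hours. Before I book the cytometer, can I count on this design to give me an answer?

Yes, for whether the program starts and whether function develops after removal. These are the very cells, inducer and dose for which the behavior is established. With the drug left in, the three mRNAs rise strongly while surface CD11b, burst and lobulation stay low. With both compounds removed after the first day, surface markers and a working burst appear by Day 3.

I must not expect the nuclei to follow. One day of exposure leaves them about as unlobulated as three days does, so round nuclei will not mean that my washes failed.

The comparisons need to be right. My washed flask needs a partner given ATRA alone for the same 24 hours, and my qPCR needs untreated, inhibitor-only and ATRA plus vehicle samples.

What the design cannot prove is that cells still sitting in the drug are mature. A reversible halt after transcription would give the same results. I will book the cytometer, run both arms, and report gene induction, recovery of function and nuclear shape as three findings.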